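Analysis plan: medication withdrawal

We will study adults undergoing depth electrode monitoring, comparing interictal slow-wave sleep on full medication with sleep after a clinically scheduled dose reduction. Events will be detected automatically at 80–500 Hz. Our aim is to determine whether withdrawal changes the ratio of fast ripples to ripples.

Most analysts would first split detections at 250 Hz and divide the upper count by the lower. However, in this type of recording approximately one fifth of accepted events peak below 80 Hz, even with a steep filter and spike exclusion. These would enter the denominator, so a change in slower activity could pass for a change in ripples.

We will therefore assign bands from unfiltered data. After handling line noise, we will compute a Stockwell transform over one second around each event, extract the spectrum at the filtered trace's Hilbert envelope maximum, and locate its peak within 60–500 Hz.

About 50 events per patient, drawn from both nights, will be reviewed first. Patients with almost no peaks below 80 Hz will retain conventional labels. For the others, all events will be measured. Confirmation as a slower oscillation will require several regular raw cycles exceeding 12.5 ms, a low peak that remains after local baseline correction, and no distinct peak above 80 Hz. Our initial analysis will report confirmed events as gamma and omit them from the ratio.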